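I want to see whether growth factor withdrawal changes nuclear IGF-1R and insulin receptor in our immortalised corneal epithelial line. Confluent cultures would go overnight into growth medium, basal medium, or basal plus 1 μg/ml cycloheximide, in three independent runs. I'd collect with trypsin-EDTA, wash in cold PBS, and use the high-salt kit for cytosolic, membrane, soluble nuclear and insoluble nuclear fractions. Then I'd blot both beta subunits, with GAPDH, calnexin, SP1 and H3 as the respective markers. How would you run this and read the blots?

Let's start at the harvest. Trypsin can clip surface receptors, but it cannot reach those already in the nucleus. To fake a medium effect, a few minutes' exposure would have to move substantial receptor inward, and differently between arms. That is unlikely with matched, brief digestion, prompt neutralisation and cold washes. Clipping would mainly affect our membrane lanes.

Carryover matters more, because the ER is continuous with the nuclear envelope, and a little membrane could rival a small nuclear pool. Calnexin lets us judge that: we worry if it rises alongside nuclear receptor.

We can run this as planned, using specific antibodies against the intracellular tails and scoring the mature beta bands near 95 kDa separately from the precursors near 200 kDa. We load equal protein within each fraction, put all three conditions on one gel, and probe every marker across all fractions. With GAPDH and calnexin scant in nuclear lanes, we normalise soluble nuclear receptor to SP1 and insoluble receptor to H3, checking total protein too, since cycloheximide may lower SP1.

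Basal versus growth medium then gives our withdrawal effect. A nuclear rise with membrane loss suggests redistribution, while a rise throughout suggests more receptor overall. If cycloheximide prevents a rise, it depends on ongoing protein synthesis, though not necessarily of the receptor itself.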